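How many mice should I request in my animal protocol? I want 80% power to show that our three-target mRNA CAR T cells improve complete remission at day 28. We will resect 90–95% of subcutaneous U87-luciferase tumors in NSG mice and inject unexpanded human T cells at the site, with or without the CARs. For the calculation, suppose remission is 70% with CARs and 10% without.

The 10% control rate is the figure to change. Unexpanded T cells injected beside such small U87 remnants clear most or all of them without any CAR, leaving almost no remission difference for extra mice to detect.

Activate and expand both products for about five days, and still allow for clearance in roughly half of controls. Begin with dosing at surgery and five days later, imaging repeatedly on days 2–8, before control regressions get going. Budget for continued follow-up of relapses and delayed responses, but calculate group size from the early log bioluminescence difference you need to detect against same-donor mock cells and its between-mouse variability.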